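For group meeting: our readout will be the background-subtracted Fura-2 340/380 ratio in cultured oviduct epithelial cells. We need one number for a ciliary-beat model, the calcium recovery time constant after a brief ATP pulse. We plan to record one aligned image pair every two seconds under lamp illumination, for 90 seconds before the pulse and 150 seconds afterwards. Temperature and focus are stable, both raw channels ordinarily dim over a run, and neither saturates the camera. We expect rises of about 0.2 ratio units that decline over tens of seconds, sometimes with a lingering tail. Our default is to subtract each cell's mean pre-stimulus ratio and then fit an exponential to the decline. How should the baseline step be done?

The ratio reports calcium only insofar as other changes affect both channels proportionally. Dimming by a common factor cancels, but dimming in both channels does not establish that the factor is common. Fura-2 bleaching can produce fluorescent species with altered calcium sensitivity, and any cellular autofluorescence left after background subtraction matters more as the dye fades. The ratio can therefore drift at constant calcium, even with stable focus and temperature.

Sampling every two seconds resolves a decline over tens of seconds, and saturation is excluded, so the remaining question is whether drift could be large enough to matter. For illustration, at a resting ratio of 1, a mismatch in fading of just 1% per minute shifts the ratio by about 0.03 between the middle of the baseline and the end of the run. That is 15% of the expected response. With a true time constant of 30 seconds, it equals the entire calcium signal remaining a minute into recovery.

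Subtracting the pre-stimulus mean leaves that slope in place. Upward drift would resemble a lingering tail and lengthen the fitted constant, while downward drift could hide a real tail and shorten it. A free offset in the exponential cannot absorb a slope, and averaging cells will not remove a shared bias.

The tail cannot be used to define the baseline, because it may contain real calcium. The 45 pre-stimulus points, however, measure drift independently of the response. With independent noise of, say, 0.005 per point, a line fitted to them would be uncertain by about 0.006 at the end of the run, well below the illustrative bias. If drift is negligible, the correction costs only some precision. Its main risk is that fading curves over time, which 90 seconds may not reveal.

The baseline should therefore be a straight line fitted to each cell's pre-stimulus ratio alone, extrapolated across the run and subtracted before the exponential is fitted. As the one precaution, a few full-length vehicle-only runs under identical illumination should test that this extrapolation leaves a flat trace, and supply the baseline shape if it does not. The resulting time constant is the one to use in the ciliary-beat model.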